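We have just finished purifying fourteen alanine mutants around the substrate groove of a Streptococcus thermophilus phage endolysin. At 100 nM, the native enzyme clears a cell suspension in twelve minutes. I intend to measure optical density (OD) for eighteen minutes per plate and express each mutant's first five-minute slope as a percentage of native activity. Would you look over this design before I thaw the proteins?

Timing the assay to the native enzyme and taking early slopes is conventional, but it can assign nearly zero activity to a mutant that simply starts late. Clearing may begin after an hour or longer, proceed briskly and end in comparable killing.

Give the first plate three hours at minimum, continuing until the declines flatten. Long delays are not universal and that duration is weakly established, so let your slowest mutant set the length of later plates. Hold everything at 100 nM, begin around OD 0.6, read once a minute, shake at five-minute intervals and include cells without enzyme.

Replace the percentage with two numbers. Fit control-corrected, completed curves to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], which falls from A1 to A2 around time t0 with width τ. The lag equals t0 − 2τ, and the maximal rate equals (A1 − A2)/(4τ). Where clearing starts instantly, use the steepest observed slope and leave the lag unresolved.

Finally, compare survivors with untreated cells at one hour and three hours, because the late count alone would conceal a slow start.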